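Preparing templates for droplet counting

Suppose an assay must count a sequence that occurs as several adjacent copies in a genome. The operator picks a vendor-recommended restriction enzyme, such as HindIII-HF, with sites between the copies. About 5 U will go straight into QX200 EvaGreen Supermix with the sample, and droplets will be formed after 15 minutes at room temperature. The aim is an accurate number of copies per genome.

Under these conditions, HindIII-HF and BamHI-HF leave both genomic and plasmid DNA mostly intact, whereas ScaI-HF cuts both. Joined copies share a droplet and are liable to be undercounted. Always test the exact enzyme, dose, mix, time and temperature, using about 140 ng of DNA in 22 µL of 1× mix. On a gel, the product should resemble a digest in the enzyme's own buffer and differ from untreated DNA. For this assay, choose 5.5 U of ScaI-HF, provided it separates the copies and spares the amplicons, and proceed when the gel shows a smear.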